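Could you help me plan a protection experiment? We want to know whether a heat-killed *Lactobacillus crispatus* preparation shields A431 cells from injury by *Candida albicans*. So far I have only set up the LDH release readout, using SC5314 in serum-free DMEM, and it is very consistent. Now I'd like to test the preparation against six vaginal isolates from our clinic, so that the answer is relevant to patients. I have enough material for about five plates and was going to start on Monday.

Before using any of your preparation, move the assay into RPMI-1640. You can only detect protection if there is injury to prevent, and that takes hyphae and the candidalysin they release. In serum-free DMEM, most vaginal isolates stay as yeasts or short germ tubes. SC5314 is an unusually strong hypha former, so it hides the problem.

1. Plate about 5 × 10⁴ A431 cells per well in 96-well plates, and let them reach confluence in RPMI with 10% serum.
2. Leave them overnight in RPMI without serum.
3. Next morning, replace this with 100 µL of serum-free, phenol red-free RPMI. Keep serum out from here on, as it raises background LDH and drives even weak filament formers into hyphal clumps.
4. Suspend washed, counted yeasts in that same medium and add 100 µL, aiming for a yeast-to-cell ratio of 1:100. A well containing 5 × 10⁴ cells needs 500 yeasts, so use 5 × 10³/mL.
5. Allow 24 hours at 37°C with 5% CO₂. Check that infected wells contain hyphae and uninfected cells have tolerated the switch.
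6. Centrifuge gently, measure LDH in the supernatant, and calculate 100 × (isolate − uninfected)/(SC5314 − uninfected) within each plate.
7. Run all this without treatment first, on separate days. Expect isolates to give around a tenth to a third of the SC5314 signal. If only SC5314 clears background, troubleshoot the conditions before proceeding.
8. Test the reliably measurable isolates with preparation or vehicle, keeping volumes equal and including uninfected wells for both. Percent protection is 100 × [1 − (treated infected − treated uninfected)/(vehicle infected − vehicle uninfected)].
9. Add the preparation to some cell lysate as well, to rule out interference with the LDH reaction.

The support for this medium choice is limited to one cell line, and the DMEM failure is thinly documented, so add a few DMEM wells to your pilot if you want confirmation. I wouldn't rely on simply adding more yeast in DMEM, since it is unknown whether that compensates.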